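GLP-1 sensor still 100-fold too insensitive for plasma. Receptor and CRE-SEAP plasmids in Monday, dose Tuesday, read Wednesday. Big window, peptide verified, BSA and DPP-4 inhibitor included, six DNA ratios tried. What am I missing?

My best bet is the transient format, which can cost as much sensitivity as you're missing, probably through uneven plasmid copy numbers. Changing DNA ratios still leaves a mixture of expression levels, and a big window says little about sensitivity. However, plasma active GLP-1 is only a few to a few tens of picomolar, so stable expression may not close the whole gap.

I'd start the first step now and try the next three during selection:

1. Integrate the receptor and ideally the reporter, for example with Sleeping Beauty. Select for about ten days, then measure the pool's EC50 alongside transient cells.
2. Locate the loss. Compare GLP-1 and exendin-4 by SEAP and a 30-minute cAMP assay. If only GLP-1 is weak, suspect degradation beyond DPP-4. If only SEAP is insensitive, suspect the reporter step. If everything is weak, suspect receptor expression or coupling.
3. Dose on Wednesday instead. This gives the receptor 48 hours to express. Wash first to remove accumulated SEAP, and use low-serum medium.
4. Add about 100 µM IBMX to preserve small cAMP signals, reducing it if background climbs.
5. If the pool is marginal, screen clones or buy a validated line before adding an amplifier circuit. Select on response to 1 to 10 pM rather than maximal induction.

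Run standards in GLP-1-depleted plasma, and heat supernatants at 65 °C for 30 minutes to suppress endogenous phosphatase. Remember that using 10% plasma costs another tenfold.

If you're still short, concentrate samples by C18 extraction with a spike recovery control, or use an active GLP-1 sandwich immunoassay if you only need concentrations.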